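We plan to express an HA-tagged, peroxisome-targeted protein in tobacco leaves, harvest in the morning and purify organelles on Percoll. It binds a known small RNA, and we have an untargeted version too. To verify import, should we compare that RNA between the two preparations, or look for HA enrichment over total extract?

Enrichment requires an arrival to linger, and rapid removal can conceal a busy pathway. At repaired DNA breaks in yeast, a mark on incoming histones can fail to build up, probably because enzymes promptly erase it. If your fusion is similarly short-lived, you would mistake working import for failure.

In Arabidopsis, HA-tagged fusions can deliver RNA well and be abundant in extract, yet hardly show in peroxisomes even with their own antibodies, perhaps owing to degradation or export. For tobacco, that is only a suspicion.

Compare the RNA across replicates, confirming its presence in both extracts and similar marker recovery. Load more peroxisomal protein for HA than for the marker. Targeting-dependent cargo beside a faint band would show that tobacco behaves likewise.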